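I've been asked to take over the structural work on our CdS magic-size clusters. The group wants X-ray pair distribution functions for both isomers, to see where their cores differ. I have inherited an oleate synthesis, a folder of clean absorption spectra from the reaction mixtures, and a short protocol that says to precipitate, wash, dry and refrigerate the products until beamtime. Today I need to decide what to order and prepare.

Every one of those spectra was taken before purification. That matters because isolating oleate clusters can produce ordinary quantum dots, and I could mistake their longer-range order for cluster structure.

I'll order phenylacetic acid and build the cadmium precursor from that, adjusting the synthesis as needed. Its record of surviving workup is qualitative and uneven between labs, so I need my own evidence. I'll follow one aliquot by absorption from crude mixture through each wash to dry solid, rejecting any procedure that shifts or broadens the peak or adds a long-wavelength shoulder. An aprotic antisolvent is worth trying, as alcohol may push things toward 311 nm.

The shared refrigerator step has to go as well. Powders can slip from 322 to 311 nm at 15 °C and reverse at 50 °C. I'll time those changes, give each isomer its own drying, storage and measurement temperatures, and take fresh spectra after the beam.

When I write this up, I must remember that matching peaks only suggest the two ligands give the same core.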